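Rapamycin recruitment is used to move a tagged protein to a membrane and test what it does there. Freely diffusing proteins arrive within minutes, but DAAM1 scarcely budges, probably because it clings to actin filaments. It can thus be judged inactive without ever having been tested in place. A tag doesn't guarantee delivery.

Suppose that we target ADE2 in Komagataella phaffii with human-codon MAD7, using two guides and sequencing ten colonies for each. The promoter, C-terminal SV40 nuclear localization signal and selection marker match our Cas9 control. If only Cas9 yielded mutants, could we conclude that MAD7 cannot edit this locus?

Here the tag is SV40 and the destination is the nucleus. Identical tags needn't deliver both nucleases equally, so that result could condemn a capable enzyme. There is no reason to implicate actin, and the remedy lies in the construct.

On limited evidence, the host's Set7 signal can improve MAD7 disruption over tenfold, though whether it aids import or avoids a toxic nuclear excess is unknown. Coding sequence also matters, and host optimization can abolish editing. Before drawing a conclusion:

1. Combine several human-codon MAD7 genes with one C-terminal signal each, making both Set7 and SV40 versions.
2. Target GUT1 with a common guide, and record transformant yields.
3. Score 40–70 random colonies per construct for poor growth on glycerol.
4. Repeat the ADE2 experiment with the best construct.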